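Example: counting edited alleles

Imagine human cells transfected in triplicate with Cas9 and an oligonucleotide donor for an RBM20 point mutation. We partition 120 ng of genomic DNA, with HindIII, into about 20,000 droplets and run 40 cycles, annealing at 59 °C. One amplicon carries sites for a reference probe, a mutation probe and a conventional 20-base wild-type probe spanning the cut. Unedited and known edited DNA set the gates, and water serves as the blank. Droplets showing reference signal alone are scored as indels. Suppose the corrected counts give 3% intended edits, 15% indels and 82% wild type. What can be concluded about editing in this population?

Picture an allele with a one-base indel in its droplet. At each annealing step, the wild-type probe must bind across a bulge. In a 20-base duplex, that typically costs several degrees of stability, so at 59 °C the probe binds and is cleaved much less. Such droplets should generally fall below the wild-type cluster defined by your controls. An indel near the probe's end might escape, but this probe spans the cut, so I would expect little undercounting.

That allele may also have company. Your 120 ng holds roughly 36,000 copies, or 1.8 per droplet, and a wild-type neighbour would mask it. Poisson correction accounts for this, and roughly a thousand reference-only droplets should remain, which is ample.

An allele that lost a primer site through a large deletion never amplifies. Even if these made up a tenth of the indels, your 15% would rise only to about 16%.

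You can conclude that editing worked, with about 3% of amplifiable alleles carrying the intended mutation and 15% carrying indels, so indels outnumber intended edits about five to one. These are allele frequencies, and they don't tell you how many cells are edited on both copies.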